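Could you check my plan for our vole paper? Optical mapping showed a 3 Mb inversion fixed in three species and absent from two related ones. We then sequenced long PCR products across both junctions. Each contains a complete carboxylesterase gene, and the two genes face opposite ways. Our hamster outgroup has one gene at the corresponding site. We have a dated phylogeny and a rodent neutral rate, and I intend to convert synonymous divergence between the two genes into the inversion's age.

Date it from your phylogeny instead. Barring ancestral polymorphism, it arose between the three carriers' split from their nearest noncarriers and their own common ancestor.

Two complete genes suggest that the inversion broke between older tandem copies and flipped one. Such breaks are too common to dismiss, and the hamster cannot exclude a duplication after its lineage separated. Check your uninverted voles for adjacent copies.

Report T = K/(2r), using corrected synonymous divergence K and per-lineage rate r, as an approximate maximum, unless shared intergenic sequence and truncated genes point to a simultaneous origin.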